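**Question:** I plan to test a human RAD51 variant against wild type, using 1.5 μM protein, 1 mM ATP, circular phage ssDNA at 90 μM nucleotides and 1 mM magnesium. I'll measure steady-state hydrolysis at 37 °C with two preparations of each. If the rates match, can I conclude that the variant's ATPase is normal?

**Best answer:** Your comparison uses an activator at a single, very large dose. Systems that assemble from several parts can work less well when one is oversupplied. In yeast engineered to destroy a chosen protein, too much of the targeting receptor can leave more protein behind, possibly by occupying target and disposal machinery separately.

Your oversupplied part is DNA, at 60 nucleotides per protomer, so matching rates could merely mean that your reference is slowed.

RAD51 activity rises and then declines with increasing ssDNA, for reasons still unestablished, and wild type can sink to the rate of a variant with nearly twofold lower maximal turnover. Compare at three nucleotides per protomer, which is 4.5 μM for you. Titrate both from 0 to 45 μM as well. A lower peak in the same place argues against weak binding, whereas a later peak suggests impaired binding or assembly.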